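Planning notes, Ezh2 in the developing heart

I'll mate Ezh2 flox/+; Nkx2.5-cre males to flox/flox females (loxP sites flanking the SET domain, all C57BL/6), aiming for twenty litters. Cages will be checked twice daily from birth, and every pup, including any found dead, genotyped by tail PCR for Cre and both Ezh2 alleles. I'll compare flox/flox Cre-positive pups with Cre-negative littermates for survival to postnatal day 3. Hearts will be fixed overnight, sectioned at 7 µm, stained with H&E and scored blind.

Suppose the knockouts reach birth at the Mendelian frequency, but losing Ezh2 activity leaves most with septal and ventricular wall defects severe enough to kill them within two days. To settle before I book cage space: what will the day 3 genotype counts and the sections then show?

The cross gives four equally likely genotypes: flox/flox and flox/+, each with or without Cre. At roughly six or seven pups per litter, twenty litters should yield about 130 pups, including about 32 knockouts and 65 Cre-negative controls.

Knockouts differ from those controls in carrying the driver as well as lacking Ezh2 activity, so any driver effect does not cancel. Cre can be toxic, and a knock-in version also removes one Nkx2.5 copy, which can produce mild atrial septal abnormalities. To explain the supposed deaths, however, the driver would have to kill most carriers, whereas these heterozygotes are ordinarily viable and fertile. The flox/+ Cre-positive littermates provide a check, since they share the driver and retain one working Ezh2 allele.

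The groups also differ in which animals remain available for histology. Controls collected on day 3 represent nearly their whole class, while knockouts collected then are the minority that escaped early death. This selection could substantially understate severity if only survivors were sectioned. Twice-daily checks should recover many of the dead, although some will be eaten or autolysed. Those losses affect the birth tally and tissue quality but cannot hide the shortage of living knockouts.

By day 3, living knockouts should therefore be well below 25%, with the other three classes near 1:1:1. If 80% die, for illustration, about six or seven would remain beside about 32 of each other genotype, making up roughly 6% of survivors. Knockouts should dominate the recovered dead, and adding those back should approach the Mendelian ratio. Hearts from dead or moribund knockouts should show the severe septal and wall defects, those from day 3 survivors generally milder changes, and controls essentially normal anatomy. Hearts should be fixed as affected pups are found, with age-matched controls, and space booked for the twenty litters with roughly 100 surviving pups.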